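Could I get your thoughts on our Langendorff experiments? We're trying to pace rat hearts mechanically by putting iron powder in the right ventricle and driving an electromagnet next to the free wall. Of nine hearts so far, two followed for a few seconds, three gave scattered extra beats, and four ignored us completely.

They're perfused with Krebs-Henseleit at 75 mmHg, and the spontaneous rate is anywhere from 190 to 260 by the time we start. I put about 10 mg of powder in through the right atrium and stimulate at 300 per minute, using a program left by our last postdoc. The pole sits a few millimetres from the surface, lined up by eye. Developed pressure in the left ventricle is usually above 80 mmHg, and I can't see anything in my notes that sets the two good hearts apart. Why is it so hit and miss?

I'd suspect pole position first. Magnetic force falls so steeply with distance that a millimetre or two could separate capture from nothing, without showing in your notes. Your pressures suggest healthy hearts, and 300 per minute should outrun them.

- Put the magnet on a micromanipulator, steady the heart, and set a 1 mm gap with a plastic spacer. Try several sites on the free wall.
- The amount of iron under the pole probably varies too, since powder lodges in the atrium or leaves through the pulmonary artery. Deliver freshly mixed slurry through a cannula past the tricuspid valve with the magnet on, then recover and weigh it afterwards.
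- The inherited program may be marginal. Check the actual current, and start with sharp 40 ms pulses and 160 ms at zero, even if some powder escapes. A holding current or short off-time can nearly abolish capture, probably because the powder must loosen from the wall to strike it again.
- Capture can fade as iron escapes or with repeated mechanical stimulation, sooner at higher rates, which may explain the brief successes. Pace 10 to 20% above each heart's own rate, resting a minute between bursts.

On the next heart, find the threshold current for single late diastolic pulses from a zero baseline at gaps of 1, 2 and 4 mm. If capture disappears across your usual range, you have your explanation. If even 1 mm fails, tap the spot with a blunt probe. A beat points to inadequate iron or field, while no beat means you should try another site.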